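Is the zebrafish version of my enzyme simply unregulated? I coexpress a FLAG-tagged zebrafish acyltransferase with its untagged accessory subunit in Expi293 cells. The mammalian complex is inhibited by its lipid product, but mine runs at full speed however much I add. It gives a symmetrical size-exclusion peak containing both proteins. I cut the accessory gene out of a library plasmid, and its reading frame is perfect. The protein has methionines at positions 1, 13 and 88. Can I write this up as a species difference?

Best answer: Not yet, because a perfect reading frame does not tell you where ribosomes start. Library bases left ahead of your gene may favor methionine 13. That product would be only 12 × 0.11, or about 1.3 kDa, lighter, and could copurify nicely while lacking the segment needed for inhibition.

I would get rid of those bases regardless. Use a closer restriction site, or a primer carrying just a clamp, your site, a Kozak element and the gene's beginning. Don't let Kozak optimization alter residue two, since that alone can spoil regulation, and leave the terminus untagged.

Also clone a version beginning at residue 13, and sequence both from the promoter past the insert. Run the purified complexes beside your current prep on a high-resolution gel. You want a single band above the deletion. Then measure specific activity and lipid dose response for enzyme alone, deletion complex and rebuilt complex.

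The mechanism is plausible rather than proven, so confirm the terminus by mass spectrometry. If verified full-length protein still ignores lipid, your species argument becomes reasonable.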